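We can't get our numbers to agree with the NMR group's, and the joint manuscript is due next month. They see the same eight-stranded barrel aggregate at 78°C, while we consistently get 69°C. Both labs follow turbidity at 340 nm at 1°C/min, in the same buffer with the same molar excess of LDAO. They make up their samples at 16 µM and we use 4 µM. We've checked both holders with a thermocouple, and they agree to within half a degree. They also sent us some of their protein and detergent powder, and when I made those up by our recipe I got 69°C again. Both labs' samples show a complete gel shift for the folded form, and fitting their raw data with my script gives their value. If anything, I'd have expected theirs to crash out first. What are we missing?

My best bet is the absolute LDAO concentration. At the same molar excess, your samples contain a quarter as much detergent as theirs. More protein does tend to aggregate earlier at fixed detergent, but raising both together can raise the midpoint, even with micelles already in large excess. The mechanism is uncertain, though extra micelles may keep partly unfolded barrels apart. If your LDAO is only a few mM, the gap in micelles is wider still, since roughly the first 1 to 2 mM (the CMC) stays monomeric. Either way, it would explain why their materials gave your value with your recipe.

Three samples alongside your usual one should settle it:

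- Run 4 µM protein at their total LDAO concentration. I'd expect 78°C or higher.
- Run 16 µM by their exact recipe, which should reproduce 78°C on your instrument.
- Dilute an unheated portion of that sample fourfold into detergent-free buffer, which keeps the ratio but should bring back 69°C.

If only the 16 µM sample reaches 78°C, the higher protein concentration is itself protective, so titrate it at fixed LDAO. If their recipe still gives 69°C, exchange finished samples and compare the folding procedures and pH.

For the manuscript, agree on one protein concentration and one LDAO concentration well above the CMC, and report both in molar units. Two short series spanning 4 to 16 µM protein, one at their LDAO concentration and one at your shared ratio, would make a useful supplementary figure. They may trend in opposite directions, and should show why both numbers can be right.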